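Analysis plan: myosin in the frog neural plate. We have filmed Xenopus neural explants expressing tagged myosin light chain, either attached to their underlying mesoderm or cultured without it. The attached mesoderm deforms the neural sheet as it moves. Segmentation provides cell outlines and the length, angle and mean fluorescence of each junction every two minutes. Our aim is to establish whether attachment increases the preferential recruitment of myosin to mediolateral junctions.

The natural first choice would be to divide mediolateral by anteroposterior junction intensity. However, deformation can turn enriched junctions towards or away from either axis, changing the ratio while their myosin stays constant. A misalignment of 30° is enough to halve an axis-projected score. We will therefore estimate strength and direction separately.

1. We will set time zero at extension onset and verify it against an event unaffected by mesoderm removal. Reporter dose and imaging will be matched.
2. We will plot cell elongation, cell orientation and junction orientation, flagging periods when the groups differ.
3. Each cell in each frame will be fitted with I(θ) = m + a·cos2θ + b·sin2θ, where I is mean junction intensity and θ is the angle from the anteroposterior axis.
4. We will compute A = √(a² + b²) per cell, and only then average within explants. This is the essential step, because averaging the coefficients first would make scattered directions look like weak polarity.
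5. The primary outcomes will be A and dA/dt, with one explant per embryo as the replicate. Mean junctional density will accompany them.
6. Alignment will be reported as |δ|, where δ = ½·atan2(−b, −a) is the deviation from mediolateral. A difference found in A·cos2δ but not in A will point to alignment.
7. Because noise inflates A, we will estimate each group's floor by shuffling intensities among each cell's junctions.
8. On junctions parallel to the pull, we will compare rates of length and intensity change. Faster density gain than in stage-matched unstretched junctions would support stretch-induced enrichment. Equal density would suggest compensated dilution.

Published evidence on mechanical recruitment is mixed, so steps 5 and 8 will test it in this tissue. We will report confidence intervals and will not treat a nonsignificant difference as proof of no effect.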